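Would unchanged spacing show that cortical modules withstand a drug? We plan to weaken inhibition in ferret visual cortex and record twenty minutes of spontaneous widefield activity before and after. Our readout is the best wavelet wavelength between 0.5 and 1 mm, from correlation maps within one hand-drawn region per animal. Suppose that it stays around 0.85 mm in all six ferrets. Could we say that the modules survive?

Best answer: Ask what your readout would say if they vanished. A fit that selects the best candidate has no way to report "none", so losing a pattern needn't move the number much. Should the drug make the whole field fluctuate together, you would be fitting a flat map cut to your drawn outline. Such maps can score around 0.9 mm, probably because of their edges, and complete loss could pass for survival.

A steady wavelet spacing is therefore obtainable with no columns at all. Replace the contents of each ferret's region with a constant correlation and refit with identical settings. In each condition, test the paired difference between real and constant maps, and check that correlation dips and rebounds with distance. Claim survival only if treated maps retain repeating patches and differ from that null. A match leaves the question open.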